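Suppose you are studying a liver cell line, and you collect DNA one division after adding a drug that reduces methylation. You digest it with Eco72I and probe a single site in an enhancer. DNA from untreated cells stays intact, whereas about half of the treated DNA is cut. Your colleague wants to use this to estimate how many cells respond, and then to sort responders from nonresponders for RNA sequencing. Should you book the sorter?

Calibrate the enzyme on hemimethylated DNA before you plan around two populations. If every cell copied its DNA once without methylating the new strand, every duplex would retain one methyl group at this site. You might expect that to protect it. Yet with 1.8 units of Eco72I per pmol of duplex for 16 hours, roughly half of such molecules are cut, whichever strand is marked.

Write it down: the cut fraction is N plus h times H. Here N is unmethylated DNA, H is hemimethylated DNA, and h is the share of H that gets cut. A uniformly hemimethylated sample gives one half. So does an equal mixture of unmethylated and fully methylated DNA. Your nonresponders may not exist!

Now, that value of h is a loose estimate from short duplexes. Build the enhancer site with neither strand, the top, the bottom and both methylated, and digest these under your sample's conditions. The first must cut completely and the last must survive. If the middle two resemble your sample, this gel gives you no grounds for sorting.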